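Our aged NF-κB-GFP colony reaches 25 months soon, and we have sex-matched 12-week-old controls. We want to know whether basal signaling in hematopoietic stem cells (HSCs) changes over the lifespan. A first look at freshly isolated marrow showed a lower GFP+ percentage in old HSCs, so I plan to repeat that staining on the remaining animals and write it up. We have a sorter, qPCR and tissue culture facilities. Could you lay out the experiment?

Build the experiment around endogenous readouts, because repeating the stain cannot tell you which way signaling has moved. Sustained weak activity may sit below GFP detection, and strongly activated old HSCs may differentiate beyond your gate. For rare positives, an illustrative relationship is:

GFP+ fraction ≈ rate of detectable activation / (rate of GFP loss + excess exit rate of activated cells).

Quicker exit can thus lower the fraction even as activation increases.

1. Give fresh cells to the endogenous assays first. Measure phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells. In HSCs, measure Il6 mRNA and surface IL-6R and TLR4. These results carry your conclusion.

2. For every mouse, record GFP separately in HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). If HSCs lag behind progenitors only in old animals, that fits selective exit.

3. Establish that the aged reporter works. Split LSK cells into paired cultures, leave one untreated, and give the other LPS plus Pam3CSK4, starting at 200 ng/ml and 1 µg/ml respectively. Read GFP after eight hours. With a responsive reporter, expect more than half to turn positive at either age. A poor response points to silencing or impaired signaling.

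4. Examine what positive cells can still do. Sort GFP+ and GFP− HSCs from both ages, seed 500 in methylcellulose, and replate 5,000 cells twelve days later. The deficit is 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells). Young cells may also show a deficit, so compare its size between ages.

5. Write that signaling declines only if the step 1 readouts fall. If they rise, report increased basal signaling. Retained inducibility and a greater deficit in old mice then support loss of activated HSCs as a reason for the lower percentage.

This pattern rests on few animals from one reporter line, and neither mechanism has been shown directly. A more sensitive reporter might not show the reversal, and you would need fate tracing to prove that cells leave.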